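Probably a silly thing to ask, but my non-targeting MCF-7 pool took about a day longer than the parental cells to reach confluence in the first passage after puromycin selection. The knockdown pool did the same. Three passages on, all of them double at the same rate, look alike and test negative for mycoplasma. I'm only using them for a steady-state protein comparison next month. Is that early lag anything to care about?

No, that lag is normal and you can carry on. Cells coming out of puromycin often need a passage to recover, and fewer of those you plate are healthy enough to attach and divide. MCF-7 cells also grow slowly when sparse. Both pools lagged equally and now match the parental cells, which points to the selection rather than your knockdown, and it shouldn't affect steady-state protein levels next month.

Freeze a few vials of each pool now, while they're at low passage. For the comparison, use the non-targeting pool as your main control, since it went through the same treatment. Harvest both at similar confluence and the same time after feeding, and confirm the knockdown in those same lysates.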